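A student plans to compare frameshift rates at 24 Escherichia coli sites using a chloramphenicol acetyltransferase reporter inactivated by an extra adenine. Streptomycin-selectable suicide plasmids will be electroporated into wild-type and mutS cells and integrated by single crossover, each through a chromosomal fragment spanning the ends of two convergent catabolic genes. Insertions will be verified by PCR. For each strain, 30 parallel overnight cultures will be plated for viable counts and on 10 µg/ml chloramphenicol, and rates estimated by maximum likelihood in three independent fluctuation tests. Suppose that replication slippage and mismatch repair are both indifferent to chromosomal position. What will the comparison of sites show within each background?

Let's start with what we count: cells that have restored the reading frame and make enough enzyme to form a colony. The reporter sequence is the same everywhere, so we need to ask what else changes when we move it.

First, each insertion could damage a gene and alter the whole strain's mutation rate, which we would mistake for a local effect. But if we draw the crossover, we see that it duplicates the fragment spanning the two 3′ ends. Each gene keeps its promoter and a complete coding sequence, with the plasmid between them. Convergent genes also leave no downstream operon partner to silence. To get even a twofold change, we would need to disturb replication, repair or mutagen production appreciably, and a small expression change in a catabolic gene is very unlikely to do that.

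Second, sites near the origin can have roughly two to four times as many copies as terminal sites during fast growth. Does that give them more chances to mutate? Each new copy takes one replication event, and as overnight cultures reach stationary phase, replication rounds finish and locus numbers largely equalise. Origin sites are copied earlier, but about as many times in total, so dividing by viable counts cancels most of this difference.

Third, position could alter expression and hence recovery of revertants. For that to matter, some sites would have to leave a restored gene near the survival threshold. Chloramphenicol acetyltransferase is efficient, and 10 µg/ml is modest selection, so with an ordinary constitutive promoter, a few-fold expression difference should mostly affect colony size.

We should therefore see approximately equal rates across the 24 sites within each background, scattered by fluctuation-test error, with no substantial origin-to-terminus gradient. The mutS strains should all sit much higher, roughly tens to a thousand times depending on the adenine run, with a similar mutS-to-wild-type ratio at every site.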